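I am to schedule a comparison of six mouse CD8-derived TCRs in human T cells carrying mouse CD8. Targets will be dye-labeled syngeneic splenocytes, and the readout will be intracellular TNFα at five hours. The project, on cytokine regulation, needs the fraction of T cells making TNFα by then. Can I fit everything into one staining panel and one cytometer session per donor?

Splenocytes contaminating my counts would be the usual worry, but the dye lets me exclude them.

More interesting is that I'm measuring a downstream response, which can undercount the event behind it. Mild vaccine vectors get undercounted when infected cells show little damage. On splenocytes, TNFα can likewise miss recognition that CD107a shows, so it can't clear a TCR of self-reactivity.

But that error needs a step between what I want to know and what I measure. Here TNFα production is itself the question, and a cell that only degranulates is correctly negative.

I'll book one session per donor, block secretion after an hour, and report TNFα-positive fractions against medium and irrelevant-TCR controls.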